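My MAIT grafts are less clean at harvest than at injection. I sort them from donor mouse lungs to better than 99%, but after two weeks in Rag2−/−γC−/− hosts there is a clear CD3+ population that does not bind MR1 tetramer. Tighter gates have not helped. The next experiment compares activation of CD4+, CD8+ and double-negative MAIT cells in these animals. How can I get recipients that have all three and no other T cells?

Those extra cells are most likely conventional T cells expanding from traces left by the sort. Remove them in the host with anti-CD4 plus anti-CD8. It sounds as though this would sacrifice two of your three subsets, but target expression does not reliably predict what remains once a graft has expanded. After short, early treatment, conventional cells fall below detection, whereas MAIT frequency barely moves and all three subsets remain in approximately wild-type proportions. Why this happens is unknown.

Record the input split and transfer 10^5 cells intravenously. On day 2, administer 0.1 mg of each antibody intraperitoneally. Give one more such dose on day 5 or 6, and begin your activation experiment no sooner than day 14.

The supporting evidence is narrow, so pilot this alongside untreated recipients and hosts given antibody alone. Compare absolute MAIT numbers, since removing contaminants inflates their percentage, and compare subsets with the input. If either coreceptor stain vanishes, check whether leftover antibody is blocking it before deciding that the cells are gone.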